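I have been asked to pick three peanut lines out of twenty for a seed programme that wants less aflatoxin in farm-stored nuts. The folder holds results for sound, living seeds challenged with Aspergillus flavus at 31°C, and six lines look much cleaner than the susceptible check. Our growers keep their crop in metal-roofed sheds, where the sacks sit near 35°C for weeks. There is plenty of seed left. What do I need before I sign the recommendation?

I need to see those six at shed temperature. A living seed's defences respond to heat too. In maize, resistance that is clear at 31°C can disappear at 35°C, where the fungus still makes plenty of toxin. That evidence is narrow and may not carry over to peanut, so I will check directly.

I will run the six, with resistant and susceptible checks, at 31°C and 35°C simultaneously. Moisture, local isolate and incubation time will match, with three replicates in each of two runs. Killed seeds go in both incubators, because toxin rising with heat only in living seeds would point to failing defences. I will count spores as well, and test nicked seeds separately.

After analysing log toxin for line, temperature and their interaction, I will rank each line by the higher of its two means and favour the lowest. The checks must separate at 31°C, but if they converge at 35°C, I will keep that run, since the loss may be real. If all six fail hot, I will request more germplasm.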